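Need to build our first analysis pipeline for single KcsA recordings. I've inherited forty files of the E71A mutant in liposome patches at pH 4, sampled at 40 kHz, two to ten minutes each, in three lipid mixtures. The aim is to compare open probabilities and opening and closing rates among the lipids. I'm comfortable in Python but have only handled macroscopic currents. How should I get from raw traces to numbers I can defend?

I would use half-amplitude threshold detection with a fixed dead time, then fit dwell times, treating each patch as one replicate. E71A largely removes inactivation, so expect high open probability with brief closures. Missed closures will be your main source of bias.

Develop the pipeline on one good file per lipid, then freeze the settings:

- Load the traces (pyabf reads Axon files) and record voltage, potassium concentration, analog filtering and liposome batch. Compare only matching conditions.
- Inspect every trace blind to lipid, marking unstable stretches. Use only patches without stacked openings for kinetics. At high open probability, extra channels are usually obvious.
- Apply a Gaussian filter to reach the same final bandwidth throughout, starting near 2 kHz. Keep the threshold at least four to five noise standard deviations from both levels, remembering that the open level is noisier.
- Estimate the baseline from closures. A running median would follow the open level and subtract your signal.
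- Detect crossings and impose a dead time of about 0.3 divided by the cutoff, or 150 microseconds at 2 kHz. Merge shorter events into the surrounding dwell, and overlay the result on the trace.
- Calculate open probability as open time over usable time, plotting it in ten-second windows to reveal drift or mode switching.
- Fit exponential mixtures to unbinned dwells by maximum likelihood, conditioned on exceeding the dead time. Check them against log-binned histograms.

With one open and one closed component, the opening rate is the reciprocal of mean closed time, and the closing rate is the reciprocal of mean open time, after correction for missed events. With several components, fit a small kinetic scheme in QuB or HJCFIT, which include that correction. If noise defeats thresholding, use hidden Markov idealization.

Plot every patch and bootstrap confidence intervals over patches, grouped by preparation. Finally, run simulated traces with known rates and realistic noise through the pipeline, and confirm that your lipid differences survive doubling the dead time.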